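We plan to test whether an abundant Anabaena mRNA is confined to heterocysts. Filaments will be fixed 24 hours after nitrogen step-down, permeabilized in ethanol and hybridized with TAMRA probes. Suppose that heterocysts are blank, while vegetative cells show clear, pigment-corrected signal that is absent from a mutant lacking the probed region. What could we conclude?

One cell type has an extra covering, and a covering that stops a reagent can hide its target. Heterocysts do go temporarily blank around 24 hours, probably because their new envelope resists permeabilization, before labeling again at 48. They may well be concealing message here.

That can mislead only if the conclusion rests on the dark cells. Our question is whether the transcript occurs anywhere besides heterocysts, and specific signal in vegetative cells answers it whether the heterocysts are full or empty.

We can conclude that the mRNA is not confined to heterocysts under these conditions. Report the vegetative signal with its deletion control. No later sample or access test is needed.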